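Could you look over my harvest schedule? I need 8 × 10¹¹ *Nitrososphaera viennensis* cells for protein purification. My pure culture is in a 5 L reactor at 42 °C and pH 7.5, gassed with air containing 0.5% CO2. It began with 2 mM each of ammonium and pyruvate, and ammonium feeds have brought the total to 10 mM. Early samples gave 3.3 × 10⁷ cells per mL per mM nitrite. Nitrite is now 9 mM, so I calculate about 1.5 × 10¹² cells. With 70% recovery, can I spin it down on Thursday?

Get a count before committing to Thursday. Your pyruvate has not kept pace with the feeds, and it is used up scavenging peroxide as ammonia is oxidized. With only 2 mM, division may stop a little below 2 × 10⁸ cells per mL while nitrite continues upward. You would then recover only about 6 × 10¹¹ cells.

1. Sample for that count now, and inspect the slide for bacteria too.
2. Add 15 mmol of sterile pyruvate. This raises the total to 5 mM, half your cumulative ammonium.
3. Only about 1 mM ammonium remains, so further growth may require another feed. Accompany each 2 mM with at least 1 mM pyruvate.
4. Recount daily, watching for contaminants. The ratio rests on limited evidence, so let rising cell numbers confirm that it worked.
5. Harvest once the measured density reaches 8 × 10¹¹ ÷ (5,000 mL × 0.70), or about 2.3 × 10⁸ per mL.

If you have to proceed uncounted, budget on the plateau and expect to need a second batch.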